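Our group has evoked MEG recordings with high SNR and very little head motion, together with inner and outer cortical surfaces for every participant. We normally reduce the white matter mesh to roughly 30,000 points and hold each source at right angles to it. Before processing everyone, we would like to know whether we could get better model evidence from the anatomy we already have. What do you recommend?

Use both surfaces to set the source directions. The line from a white vertex to its corresponding pial vertex, called a link vector, approximates a column's path and typically sits about 25° from the white normal. MEG is sensitive to differences from roughly 15° upward. Full-resolution and patch-averaged normals stay within about 10° of yours on average, so they are unlikely to repay the effort.

1. Remove the same vertices from both meshes and give them a shared triangulation, so that every white point w keeps its pial match p.
2. Put a dipole at w with direction (p − w)/‖p − w‖, and update the lead fields.
3. With signs consistent, calculate atan2(‖a × b‖, a · b) between old and new directions a and b. A mean under about 15° predicts little benefit.
4. Fit both models to each participant's data. Treat a free energy difference beyond 3 in either direction as meaningful, and use random-effects model comparison across the group.

Do not skip the last step. The evidence base is small and does not cover coarser meshes or induced activity. If your segmentations are unreliable, consider loose orientation constraints.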